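To learn whether rest protects cells from stress, biologists compare the survival of cells that were resting or cycling before treatment. But stress sends many cycling cells into rest, and these survive well, lifting their group's average and shrinking the apparent protection. Any category with two differently behaving populations inside it can understate a strong effect.

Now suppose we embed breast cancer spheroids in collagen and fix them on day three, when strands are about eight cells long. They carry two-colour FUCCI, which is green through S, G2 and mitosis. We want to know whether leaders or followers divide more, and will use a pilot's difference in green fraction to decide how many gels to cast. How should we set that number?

Before calculating power, ask whether green names one population. When a class has members with opposite trends, its average moves little, and replication only measures that little more precisely. Green is our "cycling group", with S and G2 cells inside it. The pilot could suggest an enormous experiment that ends by finding leaders unremarkable.

The direction is something you have to be told. In 3D strands, cells can replicate DNA at the rear and move forward during G2, so leaders may divide most while taking up the least of the S-phase label EdU. Laboratories disagree about this, so make the pilot test it. At each rank from the tip, score EdU for S, phospho-histone H3 for mitosis, and cytoplasmic cyclin B1 without phospho-histone H3 for G2. Look for G2/S rising tipward, and confirm by filming divisions per cell-hour. Then calculate the number of gels from the leader–follower difference in mitotic fraction and its variation between gels.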